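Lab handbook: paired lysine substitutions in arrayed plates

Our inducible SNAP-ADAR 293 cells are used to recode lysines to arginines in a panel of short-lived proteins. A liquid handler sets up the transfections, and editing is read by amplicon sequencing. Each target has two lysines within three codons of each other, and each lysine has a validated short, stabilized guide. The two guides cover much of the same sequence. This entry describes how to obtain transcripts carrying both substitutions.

Most people would first program separate delivery days or order a guide spanning both sites. That effort is probably unnecessary, because these guides appear to leave after editing, freeing the sequence for their neighbor.

1. Induce the editor 24 hours ahead and maintain induction, so enzyme is waiting for the guides.
2. Dispense both existing guides in one mix at their validated doses, typically 2 pmol each per 150 µL well. Avoid excess, since they share one enzyme pool.
3. Include each guide paired with a non-overlapping, enzyme-recruiting guide at the same total dose. This separates overlap effects from enzyme load.
4. Add complementary DNA before reverse transcription to sequester leftover guides.
5. Count reads edited at each site and at both, because separate percentages do not establish linkage.
6. Stagger or redesign only pairs that perform worse than their matched controls. If every partner lowers editing, titrate the dose, since enzyme or delivery is probably limiting.

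Keep the controls for every target, as brief binding is an inference from limited evidence.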